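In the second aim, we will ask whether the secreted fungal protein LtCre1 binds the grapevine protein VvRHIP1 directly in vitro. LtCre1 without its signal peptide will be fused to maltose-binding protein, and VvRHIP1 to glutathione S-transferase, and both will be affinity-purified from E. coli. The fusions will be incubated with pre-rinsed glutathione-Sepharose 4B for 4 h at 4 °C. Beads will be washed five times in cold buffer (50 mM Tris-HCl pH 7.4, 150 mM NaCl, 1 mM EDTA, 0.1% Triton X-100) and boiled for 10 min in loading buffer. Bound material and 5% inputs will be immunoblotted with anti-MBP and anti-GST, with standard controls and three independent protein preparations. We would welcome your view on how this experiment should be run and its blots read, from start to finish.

An anti-MBP band at the size of MBP-LtCre1, recovered with GST-VvRHIP1, would indicate direct binding, since no other plant or fungal protein is present to bridge them.

That reading would fail if LtCre1 stuck to GST or Sepharose. However, the standard controls for a pull-down include GST-loaded beads with MBP-LtCre1, which present both surfaces and would expose such sticking. Free MBP with GST-VvRHIP1 likewise tests the other tag. The design therefore already covers this possibility.

Clarify the proteins by centrifugation, and remove any free glutathione from the bait before adding beads. Use equal bead volumes, the same prey concentration throughout, and at least as much GST as GST-VvRHIP1 on a molar basis. Rotate for the planned 4 h, perform all five washes identically, then boil and run the eluates beside the 5% inputs.

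Read the inputs first to confirm intact proteins, then the anti-GST blot to confirm bait capture. Finally, compare anti-MBP signals at one unsaturated exposure. A band matching the input represents roughly 5% recovery if the whole eluate was loaded. An empty test lane would mean no detectable binding under these conditions, although weak complexes can be lost during washing.

If MBP-LtCre1 is recovered with GST-VvRHIP1 in all three preparations, with little or no signal in the control lanes, the straightforward reading holds: the two proteins bind directly in vitro.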